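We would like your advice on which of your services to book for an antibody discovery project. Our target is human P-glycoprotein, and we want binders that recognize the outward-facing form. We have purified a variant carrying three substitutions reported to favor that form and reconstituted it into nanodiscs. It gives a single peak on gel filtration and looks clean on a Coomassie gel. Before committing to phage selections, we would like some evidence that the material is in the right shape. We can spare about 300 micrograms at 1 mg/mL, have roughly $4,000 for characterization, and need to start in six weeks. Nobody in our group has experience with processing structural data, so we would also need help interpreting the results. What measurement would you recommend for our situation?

We recommend negative-stain EM with 2D classification, booked with processing and interpretation included. The two nucleotide-binding domains are pressed together in outward-facing P-glycoprotein and usually separated in the inward-facing form, a difference visible in stain. Gel filtration and Coomassie staining cannot establish this.

We would compare three samples:

- Your variant in the intended selection buffer shows what the phage will encounter.
- Your variant with about 5 mM MgATP shows whether closure needs nucleotide, as it generally does for catalytic glutamate substitutions. Add vanadate if it still hydrolyzes ATP.
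- Wild type without nucleotide, if available, provides an inward-facing reference.

About 50 micrograms should suffice, since grids use roughly 0.01 to 0.05 mg/mL. At typical academic rates, this should fit your budget and take two to three weeks, subject to a quote and scheduling. Request class averages and approximate closed and open fractions.

Stain cannot show whether the extracellular gate is open or occluded. That requires a cryo-EM reconstruction, which would probably exceed your budget and schedule. For inexpensive supporting evidence, test binding of UIC2, an antibody that prefers the inward-facing form, alongside wild type.

If closure requires ATP, keep it in every binding and washing step. If the variant stays open, try vanadate-trapped wild type. Either way, counterselect against empty nanodiscs and inward-facing protein.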